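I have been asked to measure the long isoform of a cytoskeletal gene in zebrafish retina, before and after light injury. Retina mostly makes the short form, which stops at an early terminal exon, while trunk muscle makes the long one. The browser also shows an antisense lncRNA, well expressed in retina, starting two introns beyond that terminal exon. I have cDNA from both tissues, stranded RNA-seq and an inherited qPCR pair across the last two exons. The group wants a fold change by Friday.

Signal from those last exons comes from any RNA containing them, wherever it began. The lncRNA's promoter could fire both ways, making a sense RNA that splices an unannotated first exon onto the remaining host exons. Mouse cardiac Trdn does this. My inherited pair would count that RNA as long isoform, raising the baseline and flattening any induction.

I don't know whether this fish locus behaves likewise, so I'll look for sense coverage resuming beside the lncRNA start and a new exon joining the host. Until then, everything downstream counts as shared.

The essential change is to put my forward primer upstream of that promoter. I'll amplify from the last exon common to both isoforms into the first one the short form lacks. Requiring that splice also excludes overlapping antisense RNA.

For both pairs, I'll calculate Q = E^(Cq of muscle − Cq of retina), where E is the amplification factor per cycle. A much larger Q from the inherited pair would suggest an internal start, which I would confirm by 5′ RACE.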